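A hasty reader takes a seasonal switch in plankton feeding, inferred from RNA and stable under resampling, for biology. Yet another reference database can remove it, probably because gaps in a database mimic genes that are switched off.

Similarly, the artificial network layer that best matches a hearing region of the brain recurs across groups of listeners. It changes with the comparison metric, because one metric reweights the network's features and another does not. Both kinds of replication leave an analytical choice untested.

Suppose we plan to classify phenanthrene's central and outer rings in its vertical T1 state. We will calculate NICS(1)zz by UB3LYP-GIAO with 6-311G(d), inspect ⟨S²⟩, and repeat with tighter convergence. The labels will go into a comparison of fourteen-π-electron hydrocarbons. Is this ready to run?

The parts match as follows.

- The database or metric corresponds to UB3LYP.
- Resampling or new listeners correspond to tighter convergence.
- The feeding mode or best layer corresponds to the ring label.

In small acenes, UB3LYP inflates triplet NICS(1)zz by about 10–30 ppm over full π-space CASSCF, even with negligible spin contamination, for unknown reasons. Phenanthrene is angular, so suspect, without assuming, that a nonaromatic ring could appear antiaromatic.

Add state-optimised CASSCF-GIAO with fourteen electrons in fourteen orbitals, which should show whether that happens. Unlike a second metric, it is the preferred reference, so take the labels from it. If it is unaffordable, add UHF-GIAO, which tends to err oppositely, at the same geometry and basis. Accept shared labels, and report modest values straddling zero as probably nonaromatic, giving both.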